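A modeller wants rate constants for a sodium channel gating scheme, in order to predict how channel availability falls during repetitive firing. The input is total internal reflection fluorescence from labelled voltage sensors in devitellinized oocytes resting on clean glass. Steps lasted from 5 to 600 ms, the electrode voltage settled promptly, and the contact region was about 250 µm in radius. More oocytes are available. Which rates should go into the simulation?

Rates depend on the voltage that the imaged channels experience, so derive that first.

Their charging current travels through a saline gap of height h and resistivity ρ, whose resistance scales as ρ/h. A contact of radius a has capacitance πa²C, where C is capacitance per area. Cable theory for this disc gives τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m, 0.01 F/m² and an illustrative 5 nm gap gives roughly 17 ms, and folding lengthens this. Brief steps therefore miss their target, and directly fitted rates would carry the charging delay into every prediction.

Increasing h tenfold cuts τ tenfold while staying within the roughly 100 nm evanescent field. Albumin blocking adds too little height. Instead, record again on a hydrated cushion of polyethylenimine, which works despite being cationic. Incubate clean coverslips for 30 minutes in about 8.6 mg/mL polymer (molecular weight about 750,000) in saline, rinse extensively and keep them wet.

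Measure underside charging with di-8-ANEPPS, and fit only transitions several times slower. Submillisecond control is not established, so obtain the fastest rates by cut-open voltage-clamp fluorimetry.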